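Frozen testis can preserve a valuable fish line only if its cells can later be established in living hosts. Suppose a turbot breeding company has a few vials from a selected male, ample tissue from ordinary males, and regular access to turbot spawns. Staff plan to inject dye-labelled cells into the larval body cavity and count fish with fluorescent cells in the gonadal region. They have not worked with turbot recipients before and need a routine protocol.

Most people would first inject the earliest larvae they could handle, reasoning that an immature immune system will tolerate the graft. Yet tolerance does not guarantee incorporation. In Senegalese sole, the favourable stage is the beginning of metamorphosis, about 10 days after hatching and 5.2 mm at 22 °C. Roughly a quarter of those hosts take up cells, and substantially earlier or later injection gives less than half that yield. A briefly receptive gonad is one possible explanation.

The evidence in sole is limited, and neither its age nor its length can be assumed to suit turbot. Locate the best stage using the ordinary tissue first.

1. Divide several spawns into groups for injection before metamorphosis, at its onset, near its end and afterwards.
2. Keep cell preparation and dose consistent, and record temperature, length and stage.
3. Rear replicate batches with uninjected siblings to reveal background deaths and autofluorescence.
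4. After three weeks, divide positive fish by fish examined, and report survival separately.

Commit the valuable vials to the stage that performs consistently well. Donor gamete production will still need confirming at maturity.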